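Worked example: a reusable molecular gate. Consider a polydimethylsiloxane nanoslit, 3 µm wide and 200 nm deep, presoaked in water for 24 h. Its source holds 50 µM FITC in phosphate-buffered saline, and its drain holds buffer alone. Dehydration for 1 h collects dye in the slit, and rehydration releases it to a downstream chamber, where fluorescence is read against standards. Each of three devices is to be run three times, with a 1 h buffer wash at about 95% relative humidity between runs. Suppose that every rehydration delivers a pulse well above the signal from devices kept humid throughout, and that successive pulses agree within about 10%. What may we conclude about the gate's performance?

A reusable gate must collect and release fresh dye on each cycle. The devices kept humid show how much dye arrives by passive transport, so pulses well above that level can be attributed to dehydration and rehydration. Reading the dye downstream against standards also largely avoids the high salt and dye concentrations within the slit.

One possible alternative is that later pulses contain dye left over from earlier runs. However, FITC is mostly anionic in this buffer and partitions poorly into PDMS. Its diffusion time along a slit a few hundred micrometres long would be roughly minutes, comfortably within the 1 h wash. To account for the later pulses, a residue would have to survive that wash and then supply nearly a whole pulse twice. A dwindling residue would tend to give falling signals, and accumulating carryover would give rising ones. Agreement within about 10% leaves little room for either.

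Another possibility is that drying deposits salt or collapses the shallow slit. Buffer salts redissolve on rehydration, however, and lasting blockage or collapse severe enough to impair delivery would weaken or abolish subsequent pulses. None of the three devices shows this.

The straightforward conclusion therefore holds. Under these conditions, the gate collects FITC during dehydration, releases it on rehydration, and can be reused for at least three cycles with output repeatable to about 10%.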